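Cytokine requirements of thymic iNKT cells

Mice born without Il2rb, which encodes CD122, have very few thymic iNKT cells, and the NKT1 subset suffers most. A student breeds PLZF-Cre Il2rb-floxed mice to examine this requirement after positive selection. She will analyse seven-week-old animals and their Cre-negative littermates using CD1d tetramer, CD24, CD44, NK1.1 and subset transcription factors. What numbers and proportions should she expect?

The telling detail is that this driver starts working in cells that are already maturing. Excision is rare at stage 0, builds through stage 3 and stays incomplete, and even deleted cells keep some surface CD122. She should therefore expect roughly normal numbers, stages and subsets. Reasoning from the onset of PLZF expression would wrongly predict severe depletion.

To confirm this, she should measure deletion at every stage with a reporter in the allele or by genotyping sorted cells. CD122 intensities then give the fraction of protein left: (deleted − background) / (stage-matched control − background). A germline-like defect is expected only when most cells lose the protein before they need it. A deleted fraction that climbs with maturation suggests tolerance, whereas a decline suggests selection for escapees. Bcl-2 should fall without cell loss, possibly because Bcl-xL sustains survival.

Germline knockouts provide the reference. She should examine them at four to six weeks to limit autoimmunity, verifying that conventional thymocytes develop properly. Normal conditional mice establish only that this partial, late loss is tolerated.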